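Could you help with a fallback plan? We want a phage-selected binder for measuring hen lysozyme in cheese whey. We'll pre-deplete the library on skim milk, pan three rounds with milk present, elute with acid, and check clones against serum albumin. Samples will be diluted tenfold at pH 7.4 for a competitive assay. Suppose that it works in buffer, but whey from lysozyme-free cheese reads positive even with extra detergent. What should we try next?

I would go back to the step that you are trusting without a measurement: subtracting binders with a mixture that contains a relative of your target. Subtraction removes only clones that meet the relative in a form they can bind. If it is masked by other components, or shaped differently from the purified protein, some could slip through, and selection on the target would then enrich them. Those explanations are unproven, but the failure can occur.

Your mixture is milk, and the relative is α-lactalbumin, which has lysozyme's fold despite modest sequence identity and opposite net charge. It is also plentiful in whey. A clone that recognises it could pass your albumin check and then report lysozyme where there is none. How often such clones survive isn't known.

Even after depletion on milk and panning in milk, a lysozyme binder can bind α-lactalbumin as tightly as its target, so test that protein next. Titrate purified bovine α-lactalbumin and lysozyme in twofold steps from about 0.08 to 10 µM, going lower if responses saturate, and note whether the α-lactalbumin is calcium-depleted. Run the unselected scaffold too. Using one assay orientation and fitting model, calculate Kd(α-lactalbumin)/Kd(lysozyme). A value near one means that the clone cannot tell them apart. If no clone discriminates well enough, try another blocker, counter-select with purified α-lactalbumin, and measure the ratio again.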